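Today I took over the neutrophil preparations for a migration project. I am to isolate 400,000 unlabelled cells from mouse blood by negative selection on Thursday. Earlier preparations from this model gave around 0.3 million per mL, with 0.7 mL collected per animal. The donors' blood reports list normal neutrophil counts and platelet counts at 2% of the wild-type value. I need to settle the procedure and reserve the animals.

My first thought is whether these donors need treating beforehand. In ordinary mice, platelets often ride on neutrophils, and the pairs are probably pulled out with the unwanted cells. A slow spin cannot separate them, so removing platelets from the animal ahead of the bleed can improve the harvest.

These mice, though, already have 98% fewer platelets than normal. A depleting antibody is meant to achieve a fall of more than 90%, and they are past that point without any help from me. I will use the standard isolation.

Each donor should supply 0.3 million × 0.7 = 210,000 neutrophils. Dividing 400,000 by that and rounding up gives two mice. The margin is narrow, so I will keep a third available.

I will handle them gently, since animals with so few platelets bleed easily. On Thursday I will collect terminally into anticoagulant, note the volumes, and take a starting count before running the kit. Afterwards I will record the fraction recovered and check purity, viability and activation before starting the migration assay.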